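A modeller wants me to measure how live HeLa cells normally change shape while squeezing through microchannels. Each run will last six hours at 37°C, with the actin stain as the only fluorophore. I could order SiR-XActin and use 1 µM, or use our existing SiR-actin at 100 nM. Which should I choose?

Bleed-through is the usual worry, but there is no second fluorophore to cause it. More important is that either dye binds the apparatus doing the squeezing. When a measuring aid intervenes in a living process, the data describe the altered process. Pacing cultured heart cells makes them easier to compare, yet can conceal inherited differences in their electrical beats.

My dye could similarly impose behaviour, and the modeller would attribute its blebs to confinement. The smaller concentration only sounds gentler.

Six hours in 100 nM SiR-actin can give HeLa cells blebs and aggregates, probably because it stabilises filaments, and verapamil can bring blebbing within an hour. SiR-XActin binds roughly a hundredfold more weakly and labels evenly without these effects, so I will order it. I will add 1 µM two hours ahead, omit verapamil and washing, and keep it in the channel medium, checking blebbing against solvent-only runs in transmitted light.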